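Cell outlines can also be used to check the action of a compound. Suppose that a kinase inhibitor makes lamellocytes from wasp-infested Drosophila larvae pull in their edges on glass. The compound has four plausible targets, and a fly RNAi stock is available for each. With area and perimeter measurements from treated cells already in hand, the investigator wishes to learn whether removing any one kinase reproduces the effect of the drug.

A quick cross to a lamellocyte marker driver could wrongly exclude the true target. The drug acts on existing kinase, whereas RNAi must wait for that kinase to decay. Drivers such as atilla-Gal4 switch on only during differentiation, which may leave too little time.

The better choice is Tep4-Gal4. Although best known for labeling progenitors, it is active in lamellocytes as well, and more strongly than atilla-Gal4. Cross it to at least two hairpins per kinase, bleed infested third instars, and compare circularity (4π × area / perimeter²) with that of luciferase RNAi cells. Run frl, Rac2 or Cdc42 RNAi alongside, since the resulting star shapes show that the assay responds. Silencing WAVE or Arp2/3 leaves lamellocytes looking ordinary and gives no such assurance.

The driver's advantage is inferred from its timing and reporter intensity, and depletion of these kinases cannot be assumed. Before rejecting a candidate, confirm by antibody staining, where possible, that it has largely vanished from lamellocytes while persisting in surrounding plasmatocytes.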